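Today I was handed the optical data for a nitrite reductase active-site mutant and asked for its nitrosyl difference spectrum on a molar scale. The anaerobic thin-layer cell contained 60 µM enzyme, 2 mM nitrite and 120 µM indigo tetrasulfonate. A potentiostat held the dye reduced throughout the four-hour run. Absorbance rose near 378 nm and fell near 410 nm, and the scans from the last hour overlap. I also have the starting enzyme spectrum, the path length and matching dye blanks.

The amount of nitrosyl in a sample depends on whether lost NO can be replaced as fast as it leaves. Seeing a mutant with two equivalents of dye, I first wonder whether the electrons ran out. In a closed tube they could, and I would then add a large excess of NO donor after reduction to keep the sites filled.

Here, though, the electrode kept the dye reduced for the entire run. The dye was a shuttle with a continuous electron supply, so turnover could not exhaust it. I have no reason to request a repeat with donor. Mutants can also take over an hour to convert, but the overlapping final scans show that this one had time to settle.

I will do the ordinary calculation. I will average the last hour of scans, subtract the dye blank at the same potential, and subtract the starting enzyme spectrum. Then I will calculate Δε = ΔA/(c × l), using the enzyme concentration and cell path length, and report the spectrum with the applied potential.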